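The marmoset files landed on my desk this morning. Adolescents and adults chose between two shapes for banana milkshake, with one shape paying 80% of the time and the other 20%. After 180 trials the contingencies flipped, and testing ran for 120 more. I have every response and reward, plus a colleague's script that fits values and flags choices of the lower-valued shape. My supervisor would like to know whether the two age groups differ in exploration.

What will that script actually flag? Soon after the flip, the shape an animal has been picking for most of 180 trials becomes the lower-valued one. Every habitual return to it then gets a flag. Whichever age group forms stronger habits will look more exploratory, even if they explore equally.

My first thought is to skip ahead until the values have caught up. But habit can trail values by dozens of trials, so I'd keep the problem. Giving positive and negative prediction errors their own learning rates wouldn't remove it either.

I'll start by labelling each animal's pre-flip favourite as "old" and saving the values, Q, from before each response. My cleanest comparison is the flag rate on the plateau before the flip, when a flagged choice goes against habit as well as value.

After the flip I need two fractions, with their denominators shown. One is how often the animal picks old while old is valued lower, which blends habit and exploration. The other is how often it picks new while new is valued lower. Habit can't explain that one, but I'll have few trials, and fast relearning could. A generally noisier group should be higher on both sides of the flip. If its only excess is on old, particularly in unrewarded streaks, I'll suspect habit or slow relearning.

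Next I'll fit all 300 trials with P(old) = logistic(βΔQ + κΔH), where each difference is old minus new. Both traces begin at zero and update as H ← H + η(c − H), with c set to 1 for the picked shape and 0 for the other. I'll leave η free, since a simple repeat bonus would miss a slowly fading habit. Cross-validating hierarchical versions will show whether age is best captured by β (lower is more random), κ (higher is more habitual) or learning rates.

None of this is a validated fix. I'll simulate our schedule with an age difference only in habit, then only in randomness, and run both through everything above. If I can't tell them apart, my supervisor gets a "lower-value choice rate" and both possible meanings.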